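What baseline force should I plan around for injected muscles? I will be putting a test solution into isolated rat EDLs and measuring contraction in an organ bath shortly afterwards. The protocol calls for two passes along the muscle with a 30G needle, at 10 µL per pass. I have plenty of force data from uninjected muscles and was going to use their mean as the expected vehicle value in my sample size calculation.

Plan on about 0.7 times your uninjected maximal specific force. The needle occupies only a few percent of the cross-section, but that is a poor guide to the harm it does. One untested explanation is that a lengthwise track cuts across many short, slightly oblique fibers and disables each one.

Support for that factor is slim, and it may not apply to other needles, bigger muscles or animals allowed to recover. Measure your own in a pilot with three groups handled for the same time: untreated, needle-only and vehicle. The first two differ by the cost of puncture, and the last two by the cost of fluid. With 20 µL of saline, expect essentially all the loss to come from puncture. Reducing volume is therefore unlikely to help, and fewer or shorter passes are the first thing to try.

Make these comparisons at 100–200 Hz, since lower frequencies can miss the deficit. Then base your sample size on the vehicle group's mean and spread, standardize the passes, and test your solution against vehicle.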